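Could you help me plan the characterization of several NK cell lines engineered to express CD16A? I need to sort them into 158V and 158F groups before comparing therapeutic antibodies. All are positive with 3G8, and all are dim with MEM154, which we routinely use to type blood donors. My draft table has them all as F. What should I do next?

MEM154 can stain transfectants such as NK-92 weakly even when they express 158V and are clearly 3G8-positive, probably because they carry far less receptor than primary NK cells. Successful donor typing therefore cannot justify your F labels. Change each entry to "residue 158 undetermined," then sequence CD16A cDNA from every line, with parental cells and a reaction lacking reverse transcriptase as controls. Group the lines by sequence. Give MEM154 weight only if sequence-verified V and F transfectants, matched for host, culture and approximate 3G8 signal, separate reproducibly when stained beside your lines.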